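Two maternal mutations, in mes-3 and fem-2, are reportedly needed before worm sperm lacking a particular chromatin mark give sterile offspring. The reason is unknown. A cross using more convenient mothers could therefore suggest that the mark has no role in fertility.

An Aspergillus mutant lacking the enzyme Och1 resembles its parent in minimal medium. In complex broth, the parent makes sugar chains that the mutant cannot, probably because the gene is expressed there. Each defect is visible only against the right background.

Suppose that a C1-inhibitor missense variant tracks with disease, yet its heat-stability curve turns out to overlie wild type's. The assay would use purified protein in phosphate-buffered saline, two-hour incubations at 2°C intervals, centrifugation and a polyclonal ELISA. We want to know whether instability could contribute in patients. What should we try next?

Only one background would have been sampled, and a flaw can stay silent wherever the circumstance that aggravates it is missing. The cases line up in logic, though not in mechanism:

| Defect | Convenient test | What is omitted |
|---|---|---|
| Unmarked sperm | Other mothers | Sensitising mutations |
| Missing enzyme | Minimal medium | Complex broth |
| Substitution | Dilute saline | Concentrated macromolecules |

Abandoning the instability hypothesis would thus be premature. A variant can equal wild type in saline and fall clearly below it when a crowding polymer is present, probably because crowding encourages self-association. How commonly this occurs is not known.

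Repeat the assay with both proteins at 250 μg/ml, with and without 30% Ficoll 70, keeping matched 4°C controls. Pilot 37–70°C, since the transitions may move, then fit midpoints from triplicates. Calculate variant minus wild type in each medium, and look for a more negative value in Ficoll.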